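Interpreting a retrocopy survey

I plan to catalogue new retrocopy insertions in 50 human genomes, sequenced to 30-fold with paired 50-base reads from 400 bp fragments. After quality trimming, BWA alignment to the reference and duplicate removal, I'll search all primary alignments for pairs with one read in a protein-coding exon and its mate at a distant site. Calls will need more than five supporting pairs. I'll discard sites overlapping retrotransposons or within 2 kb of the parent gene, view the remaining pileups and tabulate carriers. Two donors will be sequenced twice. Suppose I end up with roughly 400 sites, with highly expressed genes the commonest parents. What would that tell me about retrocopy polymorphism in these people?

A pair linking an exon to a distant site is evidence of a new insertion only if the reference contains no similar sequence at that site. Yet the reference already holds roughly 8,000 processed pseudogenes, many closely resembling their parents. A fragment crossing the edge of one has a read in the flank and a 50-base read that may fit the parent exon equally well, or better if the donor's copy differs from the reference. Placing that read in the parent produces exactly the signature sought.

BWA's preference for concordant pairs will rescue most such fragments, but the leakage need not be large. At 30-fold depth, each boundary is straddled by roughly a hundred fragments, so six misplaced pairs suffice. If only a few percent of existing pseudogenes leak that much, they yield hundreds of sites. By comparison, genuine non-reference retrocopies in 50 people would be expected to number roughly in the tens, perhaps around a hundred, before filtering.

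The planned safeguards do not remove this error. Primary alignments include ambiguous ones, retrotransposon annotation generally omits processed pseudogenes, and the 2 kb exclusion only protects the parent's neighbourhood. Misplaced pairs can form tidy pileups and will recur in the resequenced donors. Sites hovering around the calling threshold will even appear polymorphic. Enrichment for highly expressed parents is no validation either, since those genes also produced the most ancient pseudogenes.

The 400 sites would therefore say little about polymorphism as they stand, and many, probably most, would be existing retrocopies or other paralogous sequence. Both reads should be required to map uniquely, and candidates should be discarded where the surrounding reference is homologous to the parent transcript. Survivors need breakpoint evidence, ideally a poly(A) tail and target-site duplication, with PCR of filled and empty alleles for a subset. Only that much smaller catalogue would support carrier frequencies.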